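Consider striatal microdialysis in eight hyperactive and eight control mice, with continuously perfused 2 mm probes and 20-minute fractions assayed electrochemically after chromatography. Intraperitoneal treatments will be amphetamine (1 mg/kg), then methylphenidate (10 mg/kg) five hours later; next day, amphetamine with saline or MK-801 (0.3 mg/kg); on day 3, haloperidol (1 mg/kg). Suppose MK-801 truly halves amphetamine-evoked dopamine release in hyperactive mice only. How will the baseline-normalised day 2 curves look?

The part I would think about first is the probe itself. By day 2 it will have been draining the surrounding tissue for many hours, while protein deposits and the local injury response alter recovery and can blunt evoked release. A steady loss of recovery cancels when you divide by that morning's baseline. Reduced tissue responsiveness does not, but it affects the saline and MK-801 animals alike. It would have to nearly abolish the amphetamine response to hide a halving, which is unlikely at this stage.

The day 1 drugs could also leave a trace. Methylphenidate blocks the transporter through which amphetamine acts, so residual drug would suppress release. However, both stimulants have half-lives of roughly an hour or less in mice, leaving negligible amounts the next day. Some sensitisation is possible, and it may differ between lines, but both treatment arms within each line share that history. Haloperidol comes too late to matter.

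Finally, MK-801 can itself alter dopamine neuron firing. If you give it beforehand and include those fractions in the baseline, a raised denominator could imitate reduced release. Its effect on striatal dopamine at this dose should be small beside amphetamine's, and using only fractions collected before either injection removes the problem.

You should therefore see the effect much as you suppose it. All curves will start near 100%, peak roughly 20 to 60 minutes after amphetamine and decline over the next two to three hours. In hyperactive mice, the MK-801 curve will rise about half as far above baseline as the saline curve. For illustration, a 400% peak would become about 250%, with the area above baseline also halved. In control mice, the two curves should roughly overlap. Judge the effect against day 2 saline within each line, since the absolute responses may differ from day 1.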